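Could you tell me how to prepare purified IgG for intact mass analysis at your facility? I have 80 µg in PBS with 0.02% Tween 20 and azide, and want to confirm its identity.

I'm an AI and don't have a facility, so check your core's submission requirements, but this preparation suits most. Your 80 µg is plenty. The main problem is Tween 20, which suppresses ionization and survives ordinary desalting, dialysis and spin concentration.

1. Keep half in reserve, and use detergent-free stock instead if any exists.
2. Bind 40 µg to a small amount of Protein A or G magnetic beads, wash thoroughly with detergent-free PBS, and move them to a fresh tube. Elute in 100 mM glycine, pH 2.7, and neutralize immediately with Tris. A detergent removal spin column is a quicker alternative.
3. Exchange into 50 mM ammonium bicarbonate, aiming for 0.5 to 1 mg/mL. For native MS, use 150 mM ammonium acetate.
4. Treat about 20 µg with glycerol-free PNGase F at 37 °C overnight to simplify the spectrum, omitting the kit's detergents.
5. Reduce half of that with 20 mM DTT for 30 minutes at 37 °C for separate chain masses.
6. Submit the untreated, deglycosylated and reduced samples cold in low-binding tubes, with the sequences and buffer history.

When comparing masses, allow for disulfides, heavy chain C-terminal lysine loss (128 Da each), pyroglutamate (17 or 18 Da lower) and 1 Da gained per glycan site released. If you need sequence confirmation, request peptide mapping on the reserve.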